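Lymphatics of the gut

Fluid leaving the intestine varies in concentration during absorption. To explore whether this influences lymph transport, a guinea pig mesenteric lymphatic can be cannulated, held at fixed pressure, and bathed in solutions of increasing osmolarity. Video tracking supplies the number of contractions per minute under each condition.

Contraction frequency responds to a solute's identity as well as its osmotic strength. Sorbitol can halve it in rat diaphragm at unchanged osmolarity, so a sorbitol series mixes two effects. Mannitol with 16.5 mM glucose spares that tissue for about 20 minutes, but guinea pig vessels need their own check.

Since glucose can also inhibit, first select a level that matches 5 mM in frequency. Replace part with mannitol at constant osmolarity and time how long frequency matches unsubstituted controls. Thereafter, equilibrate without mannitol and finish baseline and challenge within that interval.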